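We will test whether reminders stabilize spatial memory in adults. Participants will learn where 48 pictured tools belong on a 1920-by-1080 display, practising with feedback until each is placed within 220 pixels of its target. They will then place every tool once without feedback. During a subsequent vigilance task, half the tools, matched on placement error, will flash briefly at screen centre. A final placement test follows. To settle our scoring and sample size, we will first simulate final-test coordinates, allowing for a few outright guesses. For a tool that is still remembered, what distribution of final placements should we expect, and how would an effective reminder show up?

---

The obvious simulation scatters remembered tools independently around their true targets, with reminders narrowing the scatter. I doubt the training supports that centre. A 220 pixel radius covers about seven percent of the screen, so someone can pass while consistently believing a tool belongs 150 pixels from its target. They then place it without feedback, and that retrieval is likely to reinforce the chosen spot. The reminder appears at screen centre and supplies no correction, so it can only reactivate the location the person already holds.

As an illustration, suppose the first placement is off by 150 pixels and later drift is 80 pixels in a random direction. The root mean square target error becomes 170. If a reminder cuts drift to 50, that error becomes about 158. A 30 pixel stabilization thus appears as just 12 pixels of accuracy, which a few guesses landing 600 pixels away could swamp. Matching on initial error balances the conditions but doesn't undo this dilution. A pull toward the central flash is possible, though I would expect it to be small because that position is common to all reminded tools.

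I'm fairly confident that remembered tools will form a roughly Gaussian cloud centred near each participant's own earlier no-feedback placement, perhaps shifted somewhat toward the true target, with errors correlated in direction across tests. An effective reminder should tighten that cloud, preserving its mistakes, and may barely improve accuracy. I would simulate a persistent offset for each tool plus drift, placement noise and a small guessing component, then power the study on distance between the two placements, keeping target error secondary.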